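**Interpreting a small harvest**

A meagre extract of bacterial surfactant suggests that the bacteria made little. Yet at the wrong acidity, much of the product leaves the culture fluid without reaching the solvent, probably trapped by proteins between the liquids. The contents of any one layer reflect both how much was made and where it went.

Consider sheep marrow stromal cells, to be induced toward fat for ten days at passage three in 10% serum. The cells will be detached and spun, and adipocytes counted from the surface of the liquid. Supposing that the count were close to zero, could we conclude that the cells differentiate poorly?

The surface, like the solvent, is the only layer measured, and the pellet is the unexamined hiding place. The physics differs, but the inference fails in the same way: sunken adipocytes would make successful differentiation look like failure.

The conclusion must wait, because cultured adipocytes do not always float. Human marrow cultures can yield floating ones, but mouse OP9 cultures induced for six days pellet at every stage, spanning roughly 7–40 µm. The difference is unexplained, so sheep cells need testing. Keep pellet and supernatant, identify adipocytes by diameter and droplet morphology together, and compare counts with an unspun aliquot. Infer poor differentiation only if they are scarce there too. Should they prove to be in the pellet, purify them gently by size.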